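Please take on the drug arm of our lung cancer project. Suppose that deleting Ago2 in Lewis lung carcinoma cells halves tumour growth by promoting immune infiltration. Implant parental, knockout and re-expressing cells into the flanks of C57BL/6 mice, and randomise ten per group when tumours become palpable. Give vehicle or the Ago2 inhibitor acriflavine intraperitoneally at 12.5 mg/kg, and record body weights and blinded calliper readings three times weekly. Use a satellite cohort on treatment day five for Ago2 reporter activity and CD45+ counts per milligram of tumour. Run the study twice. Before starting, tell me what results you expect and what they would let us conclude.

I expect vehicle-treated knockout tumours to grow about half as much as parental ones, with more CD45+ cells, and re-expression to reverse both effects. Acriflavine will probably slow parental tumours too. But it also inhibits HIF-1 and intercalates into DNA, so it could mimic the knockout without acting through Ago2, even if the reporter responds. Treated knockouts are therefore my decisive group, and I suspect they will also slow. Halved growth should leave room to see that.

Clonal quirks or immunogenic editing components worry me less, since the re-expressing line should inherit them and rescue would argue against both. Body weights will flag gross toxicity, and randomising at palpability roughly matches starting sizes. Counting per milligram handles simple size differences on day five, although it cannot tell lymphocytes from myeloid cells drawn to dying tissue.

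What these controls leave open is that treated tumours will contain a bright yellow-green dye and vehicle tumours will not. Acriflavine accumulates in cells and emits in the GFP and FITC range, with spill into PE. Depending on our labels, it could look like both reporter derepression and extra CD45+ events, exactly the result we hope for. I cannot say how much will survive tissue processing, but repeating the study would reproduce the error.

Far-red readouts should limit that problem. I also need to ask which cells the drug reaches that the deletion does not. Injected acriflavine reaches leukocytes and their dividing precursors, and a DNA intercalator could harm them while slowing the tumour directly. CD45+ counts could therefore fall, even with stable weights and a responding reporter. Loss of the growth effect in knockouts and its return on re-expression would support dependence on Ago2, but would not show an immune mechanism.

I will run all six groups with those readouts, and repeat the drug and deletion comparisons in Rag2-deficient mice, which lack T and B cells. I expect slower growth, but leukocyte loss is only a risk, and results may differ between laboratories, so we must check it in our own day-five counts. I will accept acriflavine as a substitute for deletion only if both raise infiltration and both lose their benefit in deficient hosts. Otherwise, our immune claims must rest on the genetics.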